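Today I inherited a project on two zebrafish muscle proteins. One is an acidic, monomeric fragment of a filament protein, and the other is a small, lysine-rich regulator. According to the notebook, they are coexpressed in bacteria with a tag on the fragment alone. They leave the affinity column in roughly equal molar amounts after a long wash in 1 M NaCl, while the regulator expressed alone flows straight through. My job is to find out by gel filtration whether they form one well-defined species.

My first thought is whether this pair can survive an ordinary running buffer. An acidic piece cut from a filament and a basic partner could depend on a feeble charge contact that normally works through many copies acting together. In that case salt would screen the attraction, dilution would finish the job, and I would start around 5 mM NaCl, accepting some loss of free regulator on the resin.

The wash settles that worry. The untagged regulator stays with the fragment through prolonged rinsing in 1 M NaCl, and it does not bind the affinity resin by itself. A contact that failed in modest salt would have released it long before elution. Whatever their overall charges, these proteins have a salt-tolerant interaction, and a nearly salt-free run would add stickiness for no benefit.

I will therefore equilibrate in 20 mM HEPES with 150 mM NaCl, spin the sample and inject it as usual. I will compare the trace with each protein alone and use SDS-PAGE to see whether both track together across one symmetrical peak.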